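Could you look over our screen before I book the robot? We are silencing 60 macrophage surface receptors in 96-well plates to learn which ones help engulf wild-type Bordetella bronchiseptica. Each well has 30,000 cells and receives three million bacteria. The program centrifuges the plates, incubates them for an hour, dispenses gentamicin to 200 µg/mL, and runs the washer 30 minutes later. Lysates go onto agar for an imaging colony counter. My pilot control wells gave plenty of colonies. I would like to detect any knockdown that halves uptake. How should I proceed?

Each colony your imager sees comes from a bacterium that escaped the drug, either by sheltering in an intact macrophage or by surviving outside one. The sheltered group may be just 0.01% of input, or 300 per well. If another 0.1% survives outside, it adds up to 3,000, and halving uptake moves the total only from 3,300 to 3,150. The washer reduces that excess but leaves attached bacteria, so settle the dose first.

1. Dispense three million bacteria into wells containing assay medium alone. Treat them with 0.25, 0.5, 1 or 2 mg/mL gentamicin for 30 minutes at 37 °C.
2. Pellet and wash the bacteria to remove the drug, then plate each entire sample. Adopt the lowest concentration that yields no colonies on repeated runs. Plan on roughly 1 mg/mL, which is 4 µL of 50 mg/mL stock in a final 200 µL. That figure has limited support across strains, so let your plates decide.
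3. Delete the centrifugation command from the infection program, keeping your ratio and your hour. Spinning hastens cytotoxic injury, which lets gentamicin into the cells and would mimic reduced uptake.
4. Apply the chosen dose for 30 minutes, then sample the medium for lactate dehydrogenase. If readings exceed those of matching uninfected wells, use fewer bacteria or a shorter infection.
5. Wash, lyse in 0.5% Triton X-100, and plate. Calculate percent recovery as 100 × recovered colony-forming units / input colony-forming units.
6. Multiply input by the fraction surviving without cells. This background must lie far below the count from your strongest knockdown.
7. Verify hits with microscopy that separates surface from internal bacteria, because concentrated gentamicin might reach some internal ones. Also run parallel wells with 40–100 nM bafilomycin A1 added with the antibiotic. Higher counts there would point to lysosomal killing during treatment.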